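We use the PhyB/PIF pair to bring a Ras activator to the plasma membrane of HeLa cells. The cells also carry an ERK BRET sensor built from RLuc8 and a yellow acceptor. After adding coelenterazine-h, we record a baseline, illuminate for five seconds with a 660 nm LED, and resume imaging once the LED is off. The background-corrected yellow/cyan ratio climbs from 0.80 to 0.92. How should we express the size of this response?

Begin with where the photons come from. Let L be the rate of the luciferase reaction and E the fraction of energy transferred. Ignoring spectral overlap, cyan is C = aL(1 − E) and yellow is Y = bLE, where a and b are constants. Then

R = Y/C = (b/a) × E/(1 − E).

L cancels, so sensor abundance and gradual substrate consumption drop out.

This reasoning fails if the stimulus itself dims the channels unequally. Fractional losses c in cyan and y in yellow multiply R by (1 − y)/(1 − c). Seconds of light near 440 nm, where coelenterazine-h absorbs, can do this to an RLuc8 sensor, producing a false rise for up to about two minutes.

Here the stimulus is at 660 nm, far outside that absorption band, so this cause is absent. The LED is also off during acquisition. Keep the illumination as it is, retain the early frames, and normalize to baseline as usual:

ΔR/R₀ = (0.92 − 0.80)/0.80 = 0.15.

Report a 15% increase in the sensor's ratio, with its variation across independent experiments.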